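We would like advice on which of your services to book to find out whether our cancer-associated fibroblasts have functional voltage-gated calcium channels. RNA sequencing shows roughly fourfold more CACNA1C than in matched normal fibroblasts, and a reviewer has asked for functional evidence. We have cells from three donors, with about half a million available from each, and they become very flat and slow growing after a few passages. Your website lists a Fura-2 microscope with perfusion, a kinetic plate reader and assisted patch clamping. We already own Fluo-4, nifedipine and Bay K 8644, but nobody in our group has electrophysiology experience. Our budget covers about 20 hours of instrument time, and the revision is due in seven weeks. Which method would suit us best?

We recommend booking the Fura-2 microscope with perfusion. It needs few cells, copes well with flat ones, and can reveal a responding minority that the plate reader would average away. You would need Fura-2 AM, although your Fluo-4 is a workable substitute.

Seed about 10,000 early passage cells per coverslip, including the matched normal fibroblasts. Depolarise with 60 mM KCl, replacing equimolar NaCl, first alone and then with 1 µM Bay K 8644. Run parallel coverslips with 1 to 5 µM nifedipine or vehicle, and finish with ATP or ionomycin as a positive control. A rise enhanced by Bay K, blocked by nifedipine and absent in calcium-free buffer is good evidence of functional L-type channels. Check that your Bay K is the racemate or the agonist S enantiomer, and minimise UV exposure, which degrades nifedipine.

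Record a drug-free baseline and the whole nifedipine wash-in, because the drug itself can raise calcium in some fibroblasts, making a smaller KCl response hard to interpret. If it does in yours, use an unrelated blocker such as diltiazem, also tested alone.

Allow three hours for a pilot in the next fortnight, thirteen for the donors and four in reserve. Report the percentage responding and response size per donor.

Assisted patch clamping is the better choice if the reviewer explicitly requires currents, but flat cells with small currents could consume your whole budget. If imaging is negative despite good controls, report that, as CACNA1C transcripts do not guarantee functional channels.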